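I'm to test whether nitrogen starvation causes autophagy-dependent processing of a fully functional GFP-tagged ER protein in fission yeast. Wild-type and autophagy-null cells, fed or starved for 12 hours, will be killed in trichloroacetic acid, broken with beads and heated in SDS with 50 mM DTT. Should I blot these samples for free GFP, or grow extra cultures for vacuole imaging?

The obvious fear is that the tag spoils the protein, but this fusion is functional. What catches my eye is DTT alongside a signal made by cellular enzymes, since a chemical that alters those enzymes can fake a biological change. Anti-androgens apparently do this when prostate cancer cells convert more viability dye without multiplying. In living yeast, DTT can inhibit vacuolar proteases, so cleavage may understate its ER-phagy and wrongly rank it below starvation.

For that, though, DTT must be present while vacuoles are working. Mine arrives after the acid has stopped everything, and cannot rejoin a cut protein.

I'll blot, which measures processing directly. I'll divide free GFP by free plus full-length signal, and look for a rise on starvation that is missing from the null strain.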